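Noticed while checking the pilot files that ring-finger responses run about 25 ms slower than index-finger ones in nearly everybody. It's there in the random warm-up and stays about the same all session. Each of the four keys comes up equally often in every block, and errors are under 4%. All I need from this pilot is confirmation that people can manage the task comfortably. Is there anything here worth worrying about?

No, that's normal. Ring fingers are usually a little slower than index fingers because they move less independently, and 25 ms is an unremarkable difference. It's present in the random warm-up and stays steady, so it doesn't look like learning or fatigue. As every key comes up equally often in every block, it also cancels out when you compare blocks.

With errors under 4%, people are managing the task well. If you haven't already, ask a few whether their hands felt comfortable and the breaks were long enough, since the files can't tell you that directly. Otherwise, keep the same finger placement and key balance, and go ahead with the main study.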